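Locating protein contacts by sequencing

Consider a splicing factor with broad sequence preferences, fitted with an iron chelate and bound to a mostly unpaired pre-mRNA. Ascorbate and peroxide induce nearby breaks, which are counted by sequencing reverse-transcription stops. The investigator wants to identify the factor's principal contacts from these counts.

Deeper sequencing cannot remove real breaks made at irrelevant binding sites, which abound on protein-free RNA. Address them during binding by including about 9% nuclear extract, 1 mM ATP, 20 mM creatine phosphate and a roughly tenfold molar excess of conjugate over RNA. Despite scavenging, extract can sharpen the profile, probably because its proteins fill the weak sites. Express normalized counts relative to a mock-conjugated cysteine-free sample in the same mixture. Evidence for the benefit is narrow, so prepare pilot libraries with and without extract and select for reproducible enrichment.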